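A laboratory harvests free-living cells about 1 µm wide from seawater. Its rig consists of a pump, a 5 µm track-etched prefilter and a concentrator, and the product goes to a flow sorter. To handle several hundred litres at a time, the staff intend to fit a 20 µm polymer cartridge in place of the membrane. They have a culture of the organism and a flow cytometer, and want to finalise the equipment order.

**Question 1. What is the proposed change likely to do to the harvest, and what would be a better first choice?**

It may reduce the harvest by a third or more. Small cells pass readily through the distinct holes of a track-etched membrane, but in a cartridge they must travel through layers of fibres, where many can be caught. The label tells you what is too big to pass, which is why ratings cannot be carried from one filter type to another. A pleated version is still fibrous and offers little improvement. The better first choice is far coarser than cell size suggests: 35 µm pleated polypropylene, which can deliver about as many cells as the original membrane.

**Question 2. How should the staff decide whether a cartridge is good enough?**

They should measure recovery before buying in quantity. First, they dilute the culture in seawater medium. Next, they send it through the assembled rig at its normal flow, making replicate runs with each cartridge and with the membrane. They count the starting and final suspensions by flow cytometry and record both volumes. With C for cell concentration and V for volume, recovery is:

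R = (C recovered × V recovered) / (C input × V input)

They then calculate R cartridge / R membrane. Both setups share the concentrator, so this ratio isolates the effect of changing the prefilter. A value close to one is acceptable, while a clear shortfall calls for a coarser cartridge.

**Question 3. What remains to be done after a cartridge passes?**

They must repeat the check with natural water at full volume, since trapped debris may alter retention. They must also keep the sorting step, because a coarse cartridge admits other plankton and gives no sharp size cut. Finally, they should treat 35 µm as a lightly supported starting point, and measure afresh for other products, woven screens, bigger cells or particle-bound cells.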